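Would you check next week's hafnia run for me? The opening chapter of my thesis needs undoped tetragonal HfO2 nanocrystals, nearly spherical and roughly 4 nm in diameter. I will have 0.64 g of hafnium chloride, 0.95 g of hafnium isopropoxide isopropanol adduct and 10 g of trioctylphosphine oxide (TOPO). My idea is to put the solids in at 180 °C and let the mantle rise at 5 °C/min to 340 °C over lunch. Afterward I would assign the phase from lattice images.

Keep your amounts, but hold the powder back until the TOPO reaches 340 °C. That gives dots of about 4 nm from these reagents, whereas your ramp gives monoclinic rods despite ending at the same temperature.

Mix the two solids in a glovebox and seal them in a glass transfer vessel. Degas the TOPO under vacuum for an hour at 120 °C, then heat it under argon in a 100 mL three-neck flask. At 340 °C, stir hard and pour in the powder against an argon counterflow. Stay behind a shield at the hood, as flammable, corrosive fumes can come off suddenly. The ideal hold has yet to be pinned down, so start with two hours and take aliquots. Cool to around 80 °C, wash with acetone and centrifuge.

Lattice imaging can convert the dots to monoclinic while you watch. Their X-ray pattern indicates tetragonal material, although cubic looks very similar. Use low-dose images for size and shape, and base your chapter's phase assignment on powder X-ray diffraction.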